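An error bar leaves out any source of uncertainty that all the repeats have in common.

In lifespan research, one cohort may firmly attribute a treatment's benefit to slower ageing, while another attributes it to lower baseline mortality. The curve's parameters probably compensate for each other as husbandry varies. The overall survival benefit travels better than its breakdown.

In evolutionary genetics, several three-species analyses may support weak gene flow that disappears in a larger analysis, possibly because single consensus sequences blend parental copies. The small analyses agree with one another while sharing the same restricted design.

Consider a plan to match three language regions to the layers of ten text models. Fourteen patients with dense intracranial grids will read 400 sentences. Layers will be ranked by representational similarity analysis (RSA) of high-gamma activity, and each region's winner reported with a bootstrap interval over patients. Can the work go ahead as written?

The three cases line up as follows.

| Case | Held constant | Claim at risk |
|---|---|---|
| Lifespan | Cohort | Slower ageing |
| Gene flow | Small-subset design | A weak event |
| Language | RSA | An exact layer |

RSA marks a layer down for features the brain lacks, which regression can ignore. The bootstrap cannot register this, so it may lend false precision to the winning layer. That happens in auditory fMRI, where best layers are highly repeatable across listeners but differ between metrics. For intracranial language data it remains to be checked.

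Amend the plan by varying the analysis, as the geneticist should, since extra patients would leave the metric untested. Add cross-validated ridge regression. Convert both sets of winners to relative depth, and compare their correlation with each metric's reliability across patient halves. Reliable metrics that disagree indicate metric dependence. Name layers only where they coincide, and base the main claim on regional orderings found with both.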